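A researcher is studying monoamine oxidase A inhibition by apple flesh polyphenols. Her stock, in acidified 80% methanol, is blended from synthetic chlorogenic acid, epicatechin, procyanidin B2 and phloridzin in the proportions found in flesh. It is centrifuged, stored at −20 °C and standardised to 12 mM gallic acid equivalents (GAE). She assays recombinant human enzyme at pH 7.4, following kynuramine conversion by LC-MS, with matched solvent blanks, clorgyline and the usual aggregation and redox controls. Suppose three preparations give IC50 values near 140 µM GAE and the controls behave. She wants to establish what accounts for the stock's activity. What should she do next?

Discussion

The first step is to establish what could be in the tube. An apple extract might contain a potent trace inhibitor that would call for fractionation, but this stock is made from four synthetic compounds. The candidates are therefore known and separately available, unless storage or the assay creates something new.

Storage in acidified methanol could slowly esterify chlorogenic acid or cleave the bond joining the two units of procyanidin B2. A total phenolic measurement would barely register either change, because the products remain phenolic. Both reactions are strongly slowed at −20 °C, however, and the water present works against esterification. Three preparations also agree in potency, which gives no hint of an accumulating active product. A separate stability study is not warranted.

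Dilution to pH 7.4 raises another possibility, since catechols can oxidise during incubation to give quinones and peroxide, while procyanidins can associate nonspecifically with protein. The redox and aggregation controls address these routes and have behaved. LC-MS also avoids the fluorescence quenching and peroxidase interference that polyphenols cause in other formats, and the matched blanks account for the roughly one percent methanol and accompanying acid present at the IC50.

What remains is a matter of units. Gallic acid equivalents express reducing capacity, and each compound responds differently, so 140 µM GAE must be converted into four actual concentrations using the recipe. The major components will probably be in the tens of micromolar, where ordinary weak inhibition is plausible without invoking a hidden ingredient.

She should next measure a concentration response curve for each of the four compounds, spanning its concentration in the blend at the IC50, with the complete blend alongside in the same solvent. If one compound reproduces the inhibition at its own share, it accounts for the activity. Otherwise, she should compare the blend with the additive prediction from the four curves. It is very likely that this straightforward comparison will explain the stock, through one component or several together.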